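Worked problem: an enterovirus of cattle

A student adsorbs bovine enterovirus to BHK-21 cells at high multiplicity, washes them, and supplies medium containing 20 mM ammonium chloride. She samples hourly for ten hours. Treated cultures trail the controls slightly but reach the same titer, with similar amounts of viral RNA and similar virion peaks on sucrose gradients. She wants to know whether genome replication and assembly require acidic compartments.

Every treated culture met the drug hours before genome replication peaked. Although the exposure spanned that stage, it may not have tested it. A dose tolerated from the outset can sharply depress titer, RNA and new capsids when first applied during exponential growth. Cells might adjust to prolonged exposure, or a sudden pH change might be harmful in itself. Neither explanation is established, and nobody knows how common the effect is.

The student should use her untreated curve to choose five starting points: after adsorption, before the rise, at its midpoint, at its end and on the plateau. She should fill any wide gaps, because sensitivity can disappear within a sixth of a cycle. Each culture needs a control with the same medium change, and all are harvested together. She then plots log10(treated/control) for titer and RNA against starting time.

A trough identifies a drug-sensitive window, which vesicle pH measurements and a repeat with bafilomycin can help attribute to acidity. Only a flat profile near zero, with neutralization verified, supports dispensability.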